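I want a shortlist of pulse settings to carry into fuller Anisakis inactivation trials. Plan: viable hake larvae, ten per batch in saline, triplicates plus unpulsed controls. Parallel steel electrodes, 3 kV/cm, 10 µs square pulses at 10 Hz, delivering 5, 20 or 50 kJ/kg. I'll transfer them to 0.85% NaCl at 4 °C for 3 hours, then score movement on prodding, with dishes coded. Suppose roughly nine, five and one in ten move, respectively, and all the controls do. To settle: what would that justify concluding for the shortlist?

Let's put the counts on the board: about 27, 15 and 3 larvae moving out of 30 as the energy rises, against 30 of 30 in the controls. Those controls tell us that handling and three hours in the cold don't by themselves stop a larva responding to a prod.

Next we ask whether stillness at three hours means death. Some larvae could be stunned and recover, while others could move now and die tomorrow, so the eventual kill may shift either way. But what would it take to spoil a shortlist? For 50 kJ/kg merely to fall level with 20, about twelve of its 27 motionless larvae would have to recover, with none recovering at 20. We have held field strength and pulse width constant, so more energy simply means more of the same pulses. There is little reason to expect lasting injury to run opposite to immediate injury, and the order should hold even if the percentages move.

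We might also wonder whether we're just heating them. Dividing 50 kJ/kg by about 4.2 kJ/kg per degree gives a bulk rise of roughly 12 °C at most. From chilled or room-temperature saline, that leaves us at temperatures these larvae tolerate well, so heat alone wouldn't explain the trend.

We can therefore conclude that, at 3 kV/cm and 10 µs in saline, immobilisation increases with energy, and that is enough for a shortlist. We carry 50 kJ/kg forward as the lead, keep 20 if we want an intermediate comparison, and drop 5. Since one in ten still moves at the top setting, a higher energy is worth adding too. The fuller trials can then establish how much of the effect is permanent and how well it carries over to fish.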